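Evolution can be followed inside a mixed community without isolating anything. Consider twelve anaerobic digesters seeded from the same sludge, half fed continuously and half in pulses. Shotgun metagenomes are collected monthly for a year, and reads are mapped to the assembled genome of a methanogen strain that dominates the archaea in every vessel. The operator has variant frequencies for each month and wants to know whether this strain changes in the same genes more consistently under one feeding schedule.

Most analysts would begin by merging each digester's monthly calls into one gene list and computing the Jaccard index, J = |A∩B| / |A∪B|, between vessels. Merging, however, accumulates every short-lived variant and sporadic miscall. Those private to a vessel add to the union alone, and if they double it, J halves. A feeding schedule can therefore appear less repeatable merely because it yields more fleeting calls.

An abundance threshold does not prevent this, since a variant can exceed it for one month. Nor does subtracting random overlap, which is tiny for short lists from a whole genome. The comparison must be run with and without the fleeting calls.

1. Discard variants present in the seed sludge, synonymous changes and low-frequency calls.
2. Count the months in which each mutation appears in each digester. Do so before assigning genes, or two unrelated calls in one gene will resemble a lasting change.
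3. Make two gene sets per digester, one from all mutations and one from those found in at least two months. Fixation is unnecessary.
4. Tally the genes found only in the first set, and compare the tallies with feeding schedule, coverage of the strain and sequencing batch.
5. In each version, find the difference between schedules in mean within-schedule J. Test it by permuting digester labels, because pairs sharing a vessel are dependent.
6. Report both differences and their P values, using the filtered sets for claims about lasting change.

If the difference falls towards zero and the less similar group has the higher tallies, fleeting calls are the likely explanation. A surviving difference has some further cause. How much the filter matters is not well established across systems, so let the paired results show it for yours.

Check whether restoring abundant variants first seen in the final month alters the answer. Remember also that sparse sampling can hide real adaptation, and that hitchhikers and reads mismapped from relatives can recur without being selected themselves.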